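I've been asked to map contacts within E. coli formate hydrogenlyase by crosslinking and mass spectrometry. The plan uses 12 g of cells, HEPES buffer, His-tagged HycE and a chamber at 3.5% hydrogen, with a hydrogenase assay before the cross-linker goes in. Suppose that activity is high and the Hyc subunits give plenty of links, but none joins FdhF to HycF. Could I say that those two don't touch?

I'd be arguing from a missing contact in material that had already been extracted, washed and separated. Fragile interfaces can part during such handling while strong ones carry on giving good data. I remember that a complex treated with DSSO can come apart on a native gel while staying assembled in solution, possibly because the modification weakens a contact.

Here the fragile piece is FdhF, and it would leave before I added any reagent. Hydrogen is a substrate, and may loosen it by reducing a metal site in HycF, though that is unproven. The core links and activity would reassure me while I ruled out a real contact.

So I couldn't say it. Purification under hydrogen keeps this enzyme active but loses essentially all FdhF, and air keeps some despite harming the [NiFe] site. I'll grow the cells fermentatively and stay in air from lysis through crosslinking. Before adding reagent, I'll confirm that the 80 kDa FdhF band co-elutes with the core in HEPES. I should then look for links to HycB and HycF, and report them as contacts of the air-exposed complex.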